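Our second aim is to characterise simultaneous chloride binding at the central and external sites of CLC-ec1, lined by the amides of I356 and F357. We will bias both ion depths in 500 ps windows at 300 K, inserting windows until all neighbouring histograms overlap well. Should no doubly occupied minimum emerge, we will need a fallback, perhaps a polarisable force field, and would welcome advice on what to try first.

Review: A missing well usually raises fears of gaps in the grid, which your insertion rule already prevents. The plan does, however, leave the shape of the site to settle unaided in very little time. Where a site has long-lived alternative conformations, brief runs sample them in arbitrary proportions, and a well belonging to one can vanish in the average.

For these sites, the alternatives come from F357. Its side chain makes no contact with chloride, but its χ1 is coupled to the coordinating amide. The crystallographic rotamer, near −160°, can hold two ions stably, whereas the one near −70° cannot. That picture rests on one force field, and the second rotamer has not been seen structurally. Even so, you risk blaming the energy function for a sampling failure, then carrying the failure into a costlier model.

I would make the first fallback a pair of ion maps in the existing force field. Inspect the lining torsions window by window, then restrain F357 to each rotamer in turn and analyse the two sets independently. Do not compare their absolute heights, because their zeros are unrelated. Next, calculate the χ1 free energy at each fixed occupancy, using 10° windows at 20 kcal/mol/rad² and stiffening them if barriers go unsampled. Launch these from both rotamers. If the −160° map recovers the minimum, the doubly occupied profile should favour −160° too.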